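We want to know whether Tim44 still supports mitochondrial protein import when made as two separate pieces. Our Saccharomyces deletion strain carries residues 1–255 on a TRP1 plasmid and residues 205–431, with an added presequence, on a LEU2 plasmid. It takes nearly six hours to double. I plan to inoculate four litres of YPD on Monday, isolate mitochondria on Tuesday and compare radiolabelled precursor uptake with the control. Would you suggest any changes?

Residues 205–255 are encoded twice, giving the plasmids a stretch through which they could reassemble TIM44. Cells that manage this need only one plasmid, so being alive in YPD guarantees nothing. By Tuesday they could be contributing intact protein and hiding your import defect. Grow everything, from streak to four-litre culture, in synthetic glucose medium without tryptophan and leucine, and start earlier. How often this happens is poorly established, and selection may miss some recombinants. Before importing, blot the mitochondria for both fragments against the control, and use only preparations free of full-length Tim44.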